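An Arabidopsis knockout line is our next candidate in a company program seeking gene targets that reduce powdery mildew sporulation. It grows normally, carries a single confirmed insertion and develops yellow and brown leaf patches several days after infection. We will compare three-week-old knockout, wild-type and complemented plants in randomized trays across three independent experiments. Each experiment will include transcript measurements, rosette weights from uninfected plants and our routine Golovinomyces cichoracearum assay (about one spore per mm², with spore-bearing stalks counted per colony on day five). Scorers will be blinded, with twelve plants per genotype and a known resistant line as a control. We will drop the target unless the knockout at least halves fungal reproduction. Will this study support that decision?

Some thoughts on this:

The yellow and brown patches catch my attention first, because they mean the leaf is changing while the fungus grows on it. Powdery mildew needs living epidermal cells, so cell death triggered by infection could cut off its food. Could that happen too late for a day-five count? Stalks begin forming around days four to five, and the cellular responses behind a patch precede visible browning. Even so, day five captures only the first stalks, which may have been built with food gathered before any cells died. The genotypes could look alike then and diverge sharply afterward.

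I also wonder whether one spore per square millimeter will provoke the patches on time. If each colony triggers its own local response, density should matter little. If the response depends on signals accumulating across the leaf, sparse colonies could trigger it weakly or late, and simply waiting a little longer might not suffice. Nothing we know about this line distinguishes those possibilities, and a resistant control that acts early would pass either way. The patches may prove to be mere damage, but this assay could not establish that.

I am fairly confident that the study cannot justify dropping the target as designed. Keep the sparse assay and add a heavily inoculated set, counting stalks per leaf area because colonies will merge. Score it around day seven, confirming that patches appeared a few days before harvest.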